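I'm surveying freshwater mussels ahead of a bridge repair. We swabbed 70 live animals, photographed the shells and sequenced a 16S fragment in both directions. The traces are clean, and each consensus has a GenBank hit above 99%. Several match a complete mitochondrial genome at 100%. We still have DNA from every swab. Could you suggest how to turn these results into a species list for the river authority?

Most people would copy the name of each top hit. However, even a complete mitogenome can carry the wrong name, and if the true species has no correctly labelled 16S record, no rival hit will warn you. A stricter cutoff cannot remove a perfect match, so check the references first.

1. List the mussels plausible in your catchment, with synonyms, and mark those lacking 16S records.
2. Gather several independent sequences per species, preferably from identified vouchers. Fill gaps by sequencing museum tissue.
3. Align references and queries over your exact amplicon, cutting that region out of the mitogenomes, and build a bootstrapped maximum-likelihood tree.
4. Set aside, pending verification, references that join another species or lie far from their own. Be especially wary when your mussel matches one record perfectly but is distant from all others of that name.
5. Check the resulting names against your shell photographs and COI from the remaining DNA.

Report a species where these agree. List the others as provisional, and keep their extracts and photographs.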